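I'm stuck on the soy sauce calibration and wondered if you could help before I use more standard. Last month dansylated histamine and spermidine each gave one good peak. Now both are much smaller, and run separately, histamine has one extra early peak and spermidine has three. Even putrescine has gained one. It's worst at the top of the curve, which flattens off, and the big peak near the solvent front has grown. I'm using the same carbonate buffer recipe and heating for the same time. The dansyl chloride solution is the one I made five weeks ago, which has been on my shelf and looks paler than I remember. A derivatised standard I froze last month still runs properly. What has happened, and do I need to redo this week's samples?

Your dansyl chloride has almost certainly hydrolysed on the shelf, leaving too little to label the amines completely. Yes, redo this week's samples, and review any earlier batches run since your last good check standard.

The extra peaks are partly labelled amines, which are more polar and elute earlier. Histamine and putrescine each have two reactive sites, while spermidine has three and so gives several intermediates. The curve flattens because the reagent runs short at the top, and the growing front peak is dansyl sulfonic acid, the hydrolysis product. Your frozen standard shows that the HPLC is fine.

Make fresh reagent in dry HPLC-grade acetone at your usual concentration, typically 5 to 10 mg/mL. Let the bottle of solid reach room temperature before opening it, protect the solution from light, and prepare it on the day from now on.

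To save standard, derivatise only a blank and your top calibrator first. If the extra peaks disappear and the areas match last month's, run the full curve. If they remain, check that the buffered sample is at about pH 9.5 to 10 before adding reagent. If the pH is right, try a new bottle of solid, since that also takes up moisture.

Repeat the samples from the original sauce or from underivatised extracts kept cold. The existing results can't be corrected with a factor, even with an internal standard, because the shortfall varies between amines and between vials.

Soy sauce is rich in amino acids that also consume dansyl chloride, so your samples probably suffered more than the standards. Before committing the batch, derivatise one sauce at your usual dilution and at a further fivefold dilution, plus a spiked portion. Agreement after correcting for dilution, with roughly 80 to 120% recovery, shows you have enough reagent. If the more dilute portion gives a higher result, dilute all the samples further or increase the reagent.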